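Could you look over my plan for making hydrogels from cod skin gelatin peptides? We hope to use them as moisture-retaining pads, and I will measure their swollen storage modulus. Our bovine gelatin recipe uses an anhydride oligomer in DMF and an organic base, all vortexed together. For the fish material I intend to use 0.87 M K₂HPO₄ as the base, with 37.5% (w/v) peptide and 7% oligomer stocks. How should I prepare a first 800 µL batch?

Keep the oligomer out until the peptide and phosphate have formed a clear solution. Concentrated K₂HPO₄ throws a white precipitate on contact with gelatin peptides. With everything in one tube, cross-linking would begin before that dissolved, leaving soft, irregular pads that you might blame on the cod.

Combine 320 µL of peptide with 80 µL of phosphate and mix well for at least 30 s, or longer if any haze remains. Keep the full phosphate dose, because it maintains the amines in their reactive form. Once the tube is clear, add 400 µL of oligomer, start timing, vortex for 5 s and cast promptly.

Support for this procedure is limited and may not extend to fish gelatin, so first check in a spare tube that your precipitate does redissolve. If it persists, do not cross-link that mixture.

Allow roughly triple the usual gelation time, and confirm this with a rheometer time sweep. Make organic-base controls from the same cod peptide, then compare swollen modulus, water content and salt-corrected dry mass after washing.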